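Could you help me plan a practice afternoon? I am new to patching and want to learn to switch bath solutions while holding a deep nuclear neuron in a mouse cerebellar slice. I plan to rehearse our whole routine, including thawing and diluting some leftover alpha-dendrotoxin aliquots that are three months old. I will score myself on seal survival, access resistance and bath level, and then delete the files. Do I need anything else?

You have what you need. The age of those aliquots would matter if you were asking what Kv1 channels do. Frozen dendrotoxin used on mouse cerebellar slices appears to weaken over weeks, and its usual effect on threshold in deep nuclear neurons averages only about 1.5 to 4 mV, so a reduced response can pass for none. For that kind of experiment, you would plan to use stock within about four weeks, compare spikes at the same interspike voltage, and accept a null from older stock only with a positive control or a repeat with fresh toxin.

Your afternoon, however, is judged on recording stability, and the files will be deleted. Potency has no bearing on that.

Prime both lines, clear any bubbles, and match their flow rates and temperatures. Once you have a stable whole-cell recording, note the access resistance and switch to the toxin line for about ten minutes, watching the bath level. Switch back and check access again. Follow your laboratory's normal handling and disposal rules, and go ahead with the leftovers.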